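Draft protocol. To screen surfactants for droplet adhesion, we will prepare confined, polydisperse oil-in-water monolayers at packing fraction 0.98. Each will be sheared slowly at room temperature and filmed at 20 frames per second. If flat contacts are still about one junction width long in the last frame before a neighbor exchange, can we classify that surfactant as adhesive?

Comments. This reads a departure from smooth, complete shrinkage as the signature of one force. Yet slowly driven systems can contain fast local steps, and if the blank has them too, they identify nothing.

Your implied blank is a contact that dwindles until its junctions touch. In dense, confined emulsions, even non-adhesive contacts can collapse abruptly from about one junction width, by an unknown mechanism. The screen could therefore label every surfactant adhesive. Replace the assumed zero with a measurement:

1. Include a known non-adhesive emulsion, and confirm matching packing at the droplets' equatorial plane in every movie.
2. Track flat length and junction width through many exchanges, taking the start of rapid collapse as the threshold.
3. Repeat at other frame rates and shear rates.
4. Establish adhesion separately, for example from the contact angles of uncompressed droplet pairs.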